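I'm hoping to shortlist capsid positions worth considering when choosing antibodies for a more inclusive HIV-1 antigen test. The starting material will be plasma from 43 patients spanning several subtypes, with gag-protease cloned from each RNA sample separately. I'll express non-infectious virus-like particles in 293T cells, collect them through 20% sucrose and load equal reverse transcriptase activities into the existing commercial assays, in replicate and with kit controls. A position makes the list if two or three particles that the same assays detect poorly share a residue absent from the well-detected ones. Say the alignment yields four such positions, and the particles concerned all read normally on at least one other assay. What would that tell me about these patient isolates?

Equal reverse transcriptase input should give roughly equal particle loads, and a normal reading on another assay confirms that the poorly detected preparations contain enough p24. That points to weak recognition by particular kits' antibodies.

Could the shared residues be RT-PCR or cloning errors? An individual clone might carry a stray change somewhere in capsid's roughly 230 residues. But each sample is cloned separately, so an error would have to produce the same substitution in two or three clones, and specifically in those that the same assays miss. That is very unlikely for one position, let alone four.

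Related viruses do share many residues through ancestry, so some of the four may simply accompany the change that matters. That is acceptable for a shortlist.

These patients therefore very probably carry viruses with natural capsid variants that some commercial assays underdetect, while retaining epitopes that others recognise. The four positions are reasonable candidates for the cause, so favour antibodies that bind elsewhere or tolerate those residues.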